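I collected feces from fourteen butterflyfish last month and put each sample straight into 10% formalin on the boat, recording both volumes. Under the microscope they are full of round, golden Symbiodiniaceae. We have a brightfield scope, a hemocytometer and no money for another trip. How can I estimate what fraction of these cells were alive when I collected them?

Stain the samples you have with trypan blue. Symbiodiniaceae that were alive on entering 10% formalin reportedly still exclude it during brief staining, while those already dead turn blue. Counting intact cells would probably overestimate viability, because dead ones can look normal.

The evidence is thin, so first fix healthy symbionts, heat-killed symbionts and known mixtures, ideally storing them for a month too. Process them like the feces and check that the mixtures return their proportions. Settle for reporting intactness only if these controls fail to separate.

1. Homogenize each sample for about five seconds in a fume hood.
2. Pass it through 120 µm and then 20 µm nylon mesh, keeping the filtrate.
3. Add 40 µL of 0.4% trypan blue to 60 µL of filtrate and wait five minutes.
4. Make eight hemocytometer counts with a 20× objective, including round 6–12 µm cells with a prominent pyrenoid or accumulation body.
5. Calculate brown/(brown + blue) for each fish.

Your fourteen fish are the replicates. The result estimates the fraction alive at fixation, without showing that those cells could divide.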